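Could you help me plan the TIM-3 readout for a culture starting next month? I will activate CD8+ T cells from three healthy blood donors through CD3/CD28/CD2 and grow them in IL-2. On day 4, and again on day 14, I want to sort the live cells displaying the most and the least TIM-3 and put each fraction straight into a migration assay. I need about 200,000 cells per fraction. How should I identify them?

Use an ordinary surface stain. It can mislead in these cultures when the question is whether expression changes with age, since surface TIM-3 falls between your two dates while total protein relative to actin rises. That question calls for an immunoblot of equal cell numbers alongside the flow. Your fractions, however, are defined by what live cells display at the moment of sorting. Surface staining measures exactly that, whatever the cells hold inside.

Follow the same steps on both days.

1. Harvest and count each donor's cells, then wash them in cold, azide-free sorting buffer. Start with around three million per donor to allow for gating and recovery losses.
2. Set aside unstained cells, single-color compensation controls and a control containing everything except the TIM-3 antibody.
3. Add PE-conjugated F38-2E2 at 5 µL per test, scaling the number of tests to your cell count. Incubate for 30 minutes on ice in the dark.
4. Wash twice, add a viability dye suitable for sorting, and pass the cells through a strainer.
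5. Gate on live single cells, and use the control lacking TIM-3 antibody to locate the background.
6. Draw the high and low gates by a rule chosen beforehand, such as the top and bottom fifths. Expect dimmer staining on day 14, and record the intensity of each fraction.
7. Collect into serum-containing medium, and rerun a little of each fraction to check purity.
8. Recount the cells and load equal live numbers into the migration assay.

Label the fractions "surface TIM-3 high" and "surface TIM-3 low," and go ahead with both sorts on the surface stain alone.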